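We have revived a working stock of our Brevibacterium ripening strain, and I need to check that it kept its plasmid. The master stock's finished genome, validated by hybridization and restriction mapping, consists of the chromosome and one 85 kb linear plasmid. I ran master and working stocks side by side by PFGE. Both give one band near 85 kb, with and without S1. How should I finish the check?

Your gel supports the straightforward conclusion that the plasmid is still there.

In an uncharacterized isolate, matching bands with and without S1 would give only a minimum count. A circle of similar size might wait in the untreated well and then run with the visible plasmid after being opened. Here, the validated genome already establishes the number and topology of the replicons. There is no second plasmid to hide, so you need no new probes or sequencing.

Finish with your routine comparison. Confirm that the ladder resolves the region around 85 kb, estimate the band's size from the flanking markers, and check that the working and master bands line up. An unchanged position after S1 is what you expect for this known linear plasmid. Save the image with the stock identifiers and passage number.

Record that the working stock retains the approximately 85 kb linear plasmid, with no size change detectable on the gel. This describes the bulk culture, so screen individual colonies only if you also need the fraction of cells carrying it.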